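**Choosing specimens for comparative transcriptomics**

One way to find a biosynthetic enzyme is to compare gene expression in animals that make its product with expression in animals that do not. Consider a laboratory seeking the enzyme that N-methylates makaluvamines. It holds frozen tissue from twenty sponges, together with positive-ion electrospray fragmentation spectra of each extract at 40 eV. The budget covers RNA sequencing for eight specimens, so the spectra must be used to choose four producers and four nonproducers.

Sorting specimens by •CH₃ or CH₄ loss is customary, but it can put nonproducers in the producer group and blur the expression contrast. Even pyrroloiminoquinones lacking any methyl give these losses, probably through skeletal rearrangement.

Define a putative producer by an N-methyl reference match, or by a precursor one CH₂ above its unmethylated parent together with a core ion shifted from m/z 188.0818 to 202.0975. Choose controls showing only unmethylated forms, and omit ambiguous specimens. Because these criteria are unvalidated, try them on standards of both kinds before sequencing.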